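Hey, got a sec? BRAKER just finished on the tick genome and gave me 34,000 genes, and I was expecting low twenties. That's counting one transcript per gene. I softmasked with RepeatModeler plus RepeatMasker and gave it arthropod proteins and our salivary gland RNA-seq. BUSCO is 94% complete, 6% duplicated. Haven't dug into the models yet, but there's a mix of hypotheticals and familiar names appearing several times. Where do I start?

Start with transposon genes, the likeliest excess in a repeat-rich tick genome. Softmasking still allows models in repeats, and RepeatModeler misses some families. Run InterProScan, TEsorter and DIAMOND against other ticks, then tabulate each gene's length, exon count, coding overlap with repeats and evidence support. Remove models with clear transposon domains, and review those over about 50% repeat overlap. If many transposons were unmasked, improve the library and rerun.

Next look for weak or split predictions. Short, single-exon hypotheticals with no homology, domain or expression are reasonable to move into a low-confidence set. Repeated familiar names can be fragments, since long tick introns encourage splitting: neighbouring models will match successive parts of one reference protein. Adding tick proteins and public RNA-seq from other tissues and stages to BRAKER3 helps with both.

Then check the duplicated BUSCOs. At 6%, haplotigs probably explain only part of the excess, but half-depth copies on contigs that align to each other would justify purge_dups. Full-depth, divergent tandem copies are probably real. If you're left with near-identical, full-depth copies that keep recurring with the same neighbours, search those blocks for viral polymerase and capsid genes, since a large integrated DNA virus can carry host-like genes that get counted once per insertion.

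Don't filter on expression alone, because salivary glands miss many genes, or on homology alone, because tick salivary families are large and evolve quickly. SignalP helps rescue those small secreted proteins. Rerun protein-mode BUSCO after each filter, and inspect what you removed if completeness falls by more than about a point.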